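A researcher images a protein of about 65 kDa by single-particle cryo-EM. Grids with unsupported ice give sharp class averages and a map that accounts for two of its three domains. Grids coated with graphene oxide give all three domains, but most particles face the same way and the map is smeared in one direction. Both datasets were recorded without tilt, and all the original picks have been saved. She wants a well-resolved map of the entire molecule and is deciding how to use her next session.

A reconstruction describes the majority of its particles, so data that yield a truncated map can still contain whole molecules. These may lie in orientations that graphene oxide lacks.

**Question 1. Why should she hold off on discarding the unsupported data and tilting the coated grids?**

Tilting costs signal, which a small protein can barely spare, and she may already have recorded the views she needs. Sharp classes show only that the two-domain particles are plentiful and align well. Rarer complete particles can end up in mixed or rejected classes. The partial molecules were probably damaged at the air–water interface, though the support might instead stabilize a naturally disordered domain.

**Question 2. How can she find the whole molecules?**

She should process the graphene oxide data separately and compare similar views to learn what the third domain looks like. Then comes the decisive step. Starting from every unsupported pick, including rejects, she removes the well-populated partial classes and repeats 2D classification on the remainder with more classes. She varies the number and repeats until no new complete views emerge. She keeps even sparse classes if they show both secondary structure and the third domain. She should rely on this selection, because 3D classification can separate the two forms less accurately. The evidence for the approach is thin, so she must measure her own intact fraction.

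**Question 3. What should she do with the outcome?**

If the orientation distributions are complementary, she merges both intact sets, removes duplicates and refines. She checks angular coverage, directional resolution and helix count against prediction, tightening the selection if the domain fades. If useful views are scarce, she collects more untilted images in the thinnest unsupported ice holding particles, preferably on holey gold for consistent quality. The micrograph count is the particles needed divided by the intact yield per micrograph. If complete classes are absent or repeat existing views, she tests a 30–35° tilt, continuing only if it gives detailed new views and a better map.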